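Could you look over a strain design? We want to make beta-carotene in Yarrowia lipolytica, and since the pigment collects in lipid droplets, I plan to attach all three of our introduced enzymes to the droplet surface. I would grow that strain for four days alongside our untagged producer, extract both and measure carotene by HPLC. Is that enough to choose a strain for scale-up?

Tagging everything and comparing it with the untagged producer is the natural design, but it cannot show whether fewer tags would give more carotene. In baker's yeast with enlarged droplets making prodeoxyviolacein, several anchored enzymes can comfortably beat the parent yet deliver under half the yield of the best single fusion. Labs differ on this, and combinations can equal or slightly exceed single fusions in other pathways, so for Yarrowia it is a reason to check.

First, anchor only the enzyme that handles your most hydrophobic substrate, usually the final one, at a terminus it tolerates. Make separate single fusions of the other two as well, since anchoring helps some enzymes and hurts others. Confirm droplet localization under the microscope.

Then grow the parent, the best single fusion and your triple fusion together in triplicate, with the same promoters and gene copy numbers. If the triple falls short, blot the key enzyme in both tagged strains to see whether its level dropped. Scale up the single fusion unless the triple makes more carotene.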